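Whenever you measure a responsive part together with unresponsive ones, its response shrinks.

Take the sensory cells of the inner ear, filled with a calcium dye. Block their response to movement and the cytosol dims, but the top of the cell stays bright, probably because organelles trap dye there. Measure both regions together and you understate the fall.

Or take adults hunting for rewards after a demonstration. Hide the demonstration and a minority, for unknown reasons, copy every choice, failures included. They remember each location, yet the group average suggests that everyone forgets a little. Both summaries bury a strong, localised change.

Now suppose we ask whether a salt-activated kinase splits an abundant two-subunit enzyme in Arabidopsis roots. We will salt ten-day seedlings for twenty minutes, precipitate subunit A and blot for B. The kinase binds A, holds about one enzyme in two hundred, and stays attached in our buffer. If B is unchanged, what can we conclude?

Our antibody gathers every copy of the enzyme. The free copies correspond to the steady glow, or the people who search as before, and the kinase-bound copies to the part that might respond. Even if all the bound copies lost B, the band would fall by half a percent. We could say that most enzyme stays intact, but we couldn't acquit the kinase.

Unlike cells in an image, these pools must be separated before measurement. Pull down the kinase, using an antibody that captures it with or without salt, and include an IgG control. Blot for kinase, A and B. If both subunits fall together, the kinase is merely binding less enzyme. If it remodels what it holds, B/A should fall while A/kinase stays steady.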